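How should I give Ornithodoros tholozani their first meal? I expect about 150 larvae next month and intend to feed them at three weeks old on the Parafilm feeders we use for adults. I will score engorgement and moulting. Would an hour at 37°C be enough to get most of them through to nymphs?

These larvae can engorge while immersed in blood and then moult, whereas practical experience is that they feed poorly through film. Put five in a 1.5 mL tube with 100 µL of heparinized bovine blood and leave them overnight at 35°C. Afterwards, rinse them three times with phosphate-buffered saline and dry them on tissue. Deaths should average under a tenth, though your real yield is moults per larva exposed. Immersion works, even if it isn't proven to beat membranes. Use it for this batch, and bring out your feeders once they are nymphs.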